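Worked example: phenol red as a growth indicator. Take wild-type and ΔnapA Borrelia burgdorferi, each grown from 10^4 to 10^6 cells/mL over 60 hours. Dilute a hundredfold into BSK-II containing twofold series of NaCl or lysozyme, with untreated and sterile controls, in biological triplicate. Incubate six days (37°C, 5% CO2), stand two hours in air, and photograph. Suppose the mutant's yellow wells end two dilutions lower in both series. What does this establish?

What I'm following is acid: cells ferment glucose to lactic acid, which overcomes the buffer and turns phenol red yellow. Incubator CO2 also acidifies the medium, but much of that escapes during two hours in air, while lactic acid stays. Sterile wells reveal the remainder, and any colour shift from the additives is shared by both strains.

Could the mutant simply reach the colour threshold late? Both strains grew a hundredfold in 60 hours, a doubling time of about nine hours. Starting again at 10^4 cells/mL, six days allows about sixteen doublings, enough to saturate. Could it make less acid per cell? A deficit large enough to shift the endpoint two dilutions should also show in its untreated wells, and matched growth makes that unlikely in an organism dependent on glycolysis.

With untreated wells yellow and sterile wells red, I'd conclude that the mutant's growth is inhibited at roughly fourfold lower concentrations of both added NaCl and lysozyme, within the resolution of twofold steps. That fits a weakened envelope, although colour doesn't distinguish killing from inhibition, and assigning the defect specifically to napA would take complementation.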